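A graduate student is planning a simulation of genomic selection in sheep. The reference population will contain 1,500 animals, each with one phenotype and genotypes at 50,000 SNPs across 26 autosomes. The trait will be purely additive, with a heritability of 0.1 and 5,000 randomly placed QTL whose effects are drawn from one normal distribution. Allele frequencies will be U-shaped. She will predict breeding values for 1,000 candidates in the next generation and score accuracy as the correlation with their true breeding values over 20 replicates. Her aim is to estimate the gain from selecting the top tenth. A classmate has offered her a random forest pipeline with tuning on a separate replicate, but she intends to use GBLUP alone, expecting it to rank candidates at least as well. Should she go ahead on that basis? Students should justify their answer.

With 1,500 records and a heritability of 0.1, there is little information about any single locus. The average QTL explains one fifty-thousandth of the phenotypic variance, and even one contributing twenty times as much would be practically undetectable. Useful prediction must therefore pool faint signals across the genome.

GBLUP does exactly this. It is equivalent to fitting all SNPs together and shrinking their effects toward zero under a common normal distribution, which closely matches how the trait is generated. A random forest gains its advantage from interactions, nonlinear responses or a few strong predictors. The simulation supplies none of these, so its splits will often follow noise. Tuning on a separate replicate makes the comparison fair, but cannot create structure for the trees to find.

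Students might object that U-shaped frequencies divide the QTL into common loci that are well tagged and rare loci that the markers largely miss. Some genetic variance will indeed escape prediction. However, rare loci contribute little individually, because their effects come from the same distribution as the rest, and the forest would have the same markers and the same few carriers. Nor does the unevenness create major genes, since the common QTL should still number in the thousands.

Another objection is that accuracy might be flattered by measuring only a favored subset. Here she scores all 1,000 candidates before selection, in a new generation, against their true breeding values. Relationships with the reference animals will help prediction, but that is legitimate information for selecting their offspring.

The expected gain is the selection intensity, about 1.755 for the top tenth, multiplied by accuracy and the genetic standard deviation. An illustrative accuracy of 0.35 would put the selected animals about 0.6 genetic standard deviations above the candidate mean. With so many small effects, the normal approximation behind this calculation should hold well, and twenty replicates should give a reasonably stable average.

She should go ahead with GBLUP alone. It is very likely to rank candidates at least as well as the forest on average, and adding the forest would not help her estimate the gain.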